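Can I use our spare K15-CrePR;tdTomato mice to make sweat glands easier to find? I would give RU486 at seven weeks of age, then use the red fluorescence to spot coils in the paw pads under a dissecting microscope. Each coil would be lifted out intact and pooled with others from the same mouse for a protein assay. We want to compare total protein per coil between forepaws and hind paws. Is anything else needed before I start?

Yes, you can use them as planned. This driver causes trouble when someone takes its label to mean that a cell is luminal. Adult induction also marks the myoepithelial cells around the coil, and two days of RU486 is enough to do so with tdTomato. Reports of its selectivity vary among labs, so anyone assigning cells to a layer has to check with markers in their own animals.

You are lifting out each coil intact. Both layers go into the tube whichever one glows, so the identity of the red cells cannot change the protein content of that coil. You have no need for induction in pups or a pilot that counts each layer.

The work can follow the usual steps.

1. Give RU486 on the same approved schedule to every mouse, and allow the same interval for fluorescence to build up before collection.

2. Look at the pads of the first animal to make sure that coils are easy to see. If they are too faint, lengthen the treatment for the study animals. Sixteen days starting at about postnatal day 43 is a workable schedule for labeling the coil.

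3. Dissect in cold, protein-free buffer. Use the fluorescence to find each gland, then switch to ordinary illumination to see its full outline.

4. Trim away the duct, fat and loose connective tissue consistently. Discard torn coils, and collect intact ones without favoring the largest or brightest.

5. Keep forepaw and hind paw pools separate for each mouse, and record the number of coils in each tube.

6. Lyse the pools in equal volumes, and assay them against standards made in the same buffer. Divide total protein by the coil count, then compare the paired values with the mouse as the replicate.

Go ahead with induction at seven weeks, and use the red signal to guide your dissection.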